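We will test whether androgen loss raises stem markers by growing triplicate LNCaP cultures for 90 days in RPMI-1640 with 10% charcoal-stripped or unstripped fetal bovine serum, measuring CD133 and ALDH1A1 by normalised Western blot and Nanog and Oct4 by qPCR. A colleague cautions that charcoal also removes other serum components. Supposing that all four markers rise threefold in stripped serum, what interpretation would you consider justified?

My blots and qPCR report average marker abundance, whatever caused it. Would I see the same rise if androgen played no part? Charcoal also depletes other steroids, thyroid hormone, retinoids and some growth factors, so it is possible. To overturn the interpretation, though, those losses would have to explain most of the increase in all four markers. LNCaP cells depend strongly on androgen receptor signalling for growth and luminal differentiation, so losing that signal is the likelier main driver.

Could the signals themselves mislead me? Nanog and Oct4 primers can detect pseudogenes, and reference genes can shift as growth slows. Neither readily explains matching threefold increases in two proteins measured by a separate method, so I would accept the rise as real. An average cannot, however, distinguish induction within cells from enrichment of a subpopulation over 90 days.

I would conclude that prolonged growth in androgen-depleted serum raises stem-associated markers, most probably through reduced androgen signalling. The colleague's caution limits how firmly I can name the cause, but is unlikely to reverse that reading. To establish it, I would maintain a stripped-serum arm with about 1 nM dihydrotestosterone, expecting it to prevent much of the rise. Calling the cells stem cells would require functional evidence.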